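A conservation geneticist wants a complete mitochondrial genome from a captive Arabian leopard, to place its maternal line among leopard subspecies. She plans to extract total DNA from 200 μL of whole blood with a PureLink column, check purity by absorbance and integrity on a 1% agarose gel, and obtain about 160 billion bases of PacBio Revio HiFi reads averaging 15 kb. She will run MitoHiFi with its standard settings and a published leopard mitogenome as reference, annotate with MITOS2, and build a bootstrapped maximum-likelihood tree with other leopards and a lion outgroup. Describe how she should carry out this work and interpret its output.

The main concern is that Panthera genomes carry a large nuclear copy of mitochondrial DNA, which MitoHiFi's mapping step could recruit. To corrupt the consensus, these reads would have to rival genuine ones and assemble with them. Nuclear coverage will be roughly 65-fold, while leukocytes and platelets supply many mitochondrial genomes per nucleus, so genuine reads should predominate even after size-selection losses. Accurate 15 kb reads also expose nuclear copies through their divergence and flanking sequence, whereas genuine reads span most of the roughly 17 kb circle. A chimeric assembly is therefore unlikely.

She should proceed as planned, extracting gently and confirming yield and fragment length, since a 1% gel resolves long DNA poorly. Size selection should retain molecules below 17 kb. She should specify the vertebrate mitochondrial code in MitoHiFi and MITOS2, then remap reads to confirm continuous support, including across the circular junction. The expected result is one circle with 13 intact protein-coding genes, 22 tRNAs and two rRNAs. After aligning the genomes from a common start and removing control-region repeats, she can build the lion-rooted tree. A well-supported placement identifies this animal's maternal lineage, although it cannot establish subspecies purity.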